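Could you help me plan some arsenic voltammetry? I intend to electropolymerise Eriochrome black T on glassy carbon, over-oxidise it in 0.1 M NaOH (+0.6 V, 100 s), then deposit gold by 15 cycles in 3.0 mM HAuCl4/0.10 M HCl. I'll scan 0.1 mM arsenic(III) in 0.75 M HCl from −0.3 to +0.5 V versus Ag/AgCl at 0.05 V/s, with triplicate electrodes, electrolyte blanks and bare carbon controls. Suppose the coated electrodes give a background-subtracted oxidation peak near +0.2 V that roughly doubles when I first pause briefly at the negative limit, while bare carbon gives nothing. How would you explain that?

The natural reading is anodic stripping of arsenic from the gold. Near −0.3 V, arsenic(III) is reduced to elemental arsenic on the deposited particles, and near +0.2 V it is oxidised back to arsenic(III) in a three-electron step. Even without a pause, the sweep spends several seconds at reducing potentials, which is enough to collect a measurable deposit from a 0.1 mM solution. Pausing collects more, so the peak grows. Bare glassy carbon stays silent because arsenic deposition on it is very sluggish.

That assignment would be undone if the coating or the acid produced a peak at the same potential. Residual quinone-like groups in the dye film can be redox active, and trace copper can plate and strip on gold. However, both would also appear in the coated electrode's electrolyte blank, and trace copper would be tiny beside this much arsenic. Gold itself dissolves in chloride only well positive of your +0.5 V limit. Hydrogen formed during the pause is also a poor candidate, since gold adsorbs very little and oxidises it poorly.

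A peak that requires added arsenic, survives background subtraction and grows with time at the negative limit fits the stripping explanation well. You can assign it to oxidation of As(0) to As(III) on gold, with the doubling caused by extra preconcentration. Keep the pause fixed when comparing electrodes or calibrating, because it sets your sensitivity.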